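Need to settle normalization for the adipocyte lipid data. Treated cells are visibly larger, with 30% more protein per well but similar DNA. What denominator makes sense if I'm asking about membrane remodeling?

Use mol% of total membrane lipids (phospholipids, sphingolipids and free cholesterol, if measured), since remodeling is a question about composition. Exclude triglycerides and cholesteryl esters so that droplet growth doesn't drive the denominator.

1. Convert signals to amounts with class-matched internal standards, then calculate each class's share to see headgroup changes.
2. Express each species as a percentage of its class to see changes in chain length and saturation. This works reasonably well even without standards.
3. Report total phospholipid per µg DNA alongside, to show whether membrane per cell increased and whether a falling percentage is a real loss.

Avoid protein, because its 30% rise would make an unchanged lipid look 23% lower. Larger cells also have different proportions of plasma membrane, organelles and droplet surface, so assigning a change to one membrane would need fractionation.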